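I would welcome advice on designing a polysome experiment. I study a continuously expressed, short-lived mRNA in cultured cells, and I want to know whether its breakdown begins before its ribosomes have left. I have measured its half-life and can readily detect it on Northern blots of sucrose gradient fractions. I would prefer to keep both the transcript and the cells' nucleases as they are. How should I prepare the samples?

Use your measured half-life as the delay between two drugs. Start with actinomycin D at 5 µg/mL to halt transcription. One half-life later, add emetine at 100 µg/mL on top to lock ribosomes in place, and collect the cells after another ten minutes.

Leaving transcription on would give more signal, but mostly from intact molecules that obscure the answer. Once replacements stop arriving, intermediates become relatively more common. Keep the pause brief, because full-length RNA falls as 2^(−t/half-life), and four half-lives would cost about 94%.

Resolve cleared lysate on 15–40% sucrose and probe each end of the coding region. Decay running 5′ to 3′ behind ribosomes leaves smaller polysomal species visible only with the 3′ probe, although a long 3′ UTR can make them difficult to resolve.

Evidence for the schedule is narrow and qualitative. Pilot it against a reduced delay and against emetine by itself, judging both fragment proportion and signal strength. Verify that the shutoff preserves your polysome profile, and do not calculate decay rates from the enriched bands.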